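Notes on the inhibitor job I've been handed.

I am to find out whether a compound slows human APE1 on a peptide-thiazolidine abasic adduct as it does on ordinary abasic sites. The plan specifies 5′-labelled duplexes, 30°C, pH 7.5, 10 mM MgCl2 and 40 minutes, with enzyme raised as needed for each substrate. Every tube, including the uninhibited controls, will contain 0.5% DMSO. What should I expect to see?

My first thought is a solvent effect, but matched DMSO means that it can't pass for inhibition. What stands out next is that only one variable gets tuned for each substrate, while the rest are inherited. If the newcomer works best elsewhere along an untuned axis, it will seem inert. I remember that with Pseudomonas mutants, adjusting only the antibiotic can miss protection by indole, because the useful indole dose has shifted as well.

I'm adjusting enzyme and leaving the buffer where ordinary sites like it. So I expect almost no adduct incision, with or without compound. Any product will probably come from contaminating free abasic DNA, and I could report its inhibition as a result about the adduct.

Micromolar APE1 barely cuts the adduct in this buffer. I need pH 6.8 and 0.1 mM MgCl2, an empirical requirement with no known explanation. There, about 20 nM is saturating and the half-life is around 17 minutes.

I'll test both substrates in both buffers, starting at 20 nM for the adduct, and follow loss of the adduct band over 40 minutes against enzyme-free tubes. Before adding any compound, I'll use a 3′ label to check for the slower product that still bears the peptide.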